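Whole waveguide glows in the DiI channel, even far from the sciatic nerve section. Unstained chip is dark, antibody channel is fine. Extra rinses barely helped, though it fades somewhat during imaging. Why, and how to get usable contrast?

DiI has almost certainly adsorbed to the waveguide, where excitation is strongest. It's barely water soluble, so rinses won't shift it, and the fading is bleaching.

1. Illuminate through the waveguide until the off-tissue background levels off, then record. Tissue signal generally lasts several minutes longer, probably because dye nearest the surface bleaches fastest, but watch that the myelin signal survives. Avoid ethanol or detergent, which also strip tissue DiI.
2. Next time, use a clean chip and try tenfold less DiI, around 0.5 to 1 µM, freshly diluted and spun. Blocking with 1% BSA for 30 minutes after mounting the section may help. Wash with BSA, which picks up loose dye. Test on a bare chip first.
3. If it still glows, stain the nerve before sectioning, or switch to FluoroMyelin or an antibody to myelin basic protein. DiO and CellMask also bind the chip.

Meanwhile, epifluorescence or confocal should give better contrast on your existing section.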